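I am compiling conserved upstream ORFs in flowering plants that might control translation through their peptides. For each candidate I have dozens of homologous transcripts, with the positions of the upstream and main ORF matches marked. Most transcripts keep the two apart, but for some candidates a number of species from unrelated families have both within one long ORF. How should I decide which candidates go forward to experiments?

Calculate each candidate's fused share, fused / (fused + separate), and compare it with known regulators scored identically. Use at least ten transcripts, counting upstream matches inside the largest, main-protein ORF as fused.

Don't reject on taxonomic spread. Splice variants can leave a true regulator fused in around a quarter of transcripts, even among distant plants.

Set aside shares of 0.3 or more, after confirming that your known regulators survive this cutoff. Treat candidates just underneath as undecided and test them with reporters, since evidence that close to the line comes from one family.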